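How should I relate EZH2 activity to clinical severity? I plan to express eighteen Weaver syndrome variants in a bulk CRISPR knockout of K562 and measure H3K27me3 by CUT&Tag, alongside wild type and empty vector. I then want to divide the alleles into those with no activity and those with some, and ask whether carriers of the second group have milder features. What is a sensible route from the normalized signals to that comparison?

Your boundary between "none" and "some" rests on empty vector, which may sit above an inactive rescue. Bulk EZH2-knockout K562 cells retain more H3K27me3 by CUT&Tag at day 14 with empty vector than with catalytically dead Y731F. Subtracting that higher background can put partly active alleles in your null group, blurring the very clinical contrast you want to test.

Settle the zero before touching the patient data. Add a Y731F arm that differs from the other rescues only in its insert, match expression, and harvest everything together. If its signal agrees with empty vector under your conditions, either will serve. If empty vector is higher, convert each normalized signal S using:

Activity (%) = 100 × (S_variant − S_Y731F)/(S_WT − S_Y731F).

Apply this to variants that express and assemble into PRC2 normally, and list the others separately. Report empty vector on the same scale so readers can see the gap. Then assign alleles reproducibly above Y731F to the residual-activity group, and compare their carriers with those whose alleles are indistinguishable from it.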